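Vesicle-tethering assays are meant to show whether a purified protein can hold membranes together. The customary trace of the lipid PI3P is ample in work on the HOPS complex, but the related CORVET complex needs several times more, as well as the right surrounding lipids. Without that, healthy CORVET can appear useless.

Stripe assays ask whether neurons respond to a guidance protein. At a coating dose that drives one population away, another can seem indifferent, although it collects on stripes about five times stronger. In each case, an inherited dose lies below what the second subject needs.

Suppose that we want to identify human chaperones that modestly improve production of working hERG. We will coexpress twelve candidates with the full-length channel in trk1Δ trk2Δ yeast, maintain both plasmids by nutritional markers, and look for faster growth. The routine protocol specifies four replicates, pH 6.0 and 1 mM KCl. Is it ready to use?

This protocol also carries over a dose, and improvements that remain below a response threshold are invisible. KCl stands for the lipid or the coating, and hERG for the more demanding subject, probably because it rarely opens at yeast's membrane potential. Useful chaperones could be discarded because no culture grows.

hERG can rescue at around 5–10 mM KCl when 1 mM gives nothing. Because this may not hold in every lab, and excess potassium makes the channel unnecessary, calibrate before screening.

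1. Prepare hERG and no-channel strains, each carrying the empty chaperone vector.
2. Pregrow at 100 mM KCl, wash well, and inoculate at OD 0.05.
3. Follow growth at room temperature for five days across 0–100 mM, including 5, 7.5, 10 and 15 mM.
4. Screen just below the no-channel strain's growth threshold, where hERG gives its clearest advantage, and test each chaperone without hERG too.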